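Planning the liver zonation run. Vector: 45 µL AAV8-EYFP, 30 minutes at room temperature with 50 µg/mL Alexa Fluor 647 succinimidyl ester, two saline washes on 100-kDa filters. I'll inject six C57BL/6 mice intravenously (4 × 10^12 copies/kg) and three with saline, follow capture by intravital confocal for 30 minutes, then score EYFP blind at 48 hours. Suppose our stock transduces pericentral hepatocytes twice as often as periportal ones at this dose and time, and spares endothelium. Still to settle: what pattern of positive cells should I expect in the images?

Could the dye redirect the vector? That would take enough modified lysines to disrupt receptor binding or entry. Roughly 40 µM ester, hydrolysing as it reacts for 30 minutes, should label only a small fraction of them. Any modest loss of infectivity would lower counts in both zones, with little reason to shift the ratio. Early far-red signal along sinusoids or in Kupffer cells will mark capsid capture, which need not lead to expression.

At 48 hours I expect a mosaic of EYFP-positive hepatocytes, densest around central veins and thinning towards portal tracts, with positive fractions of about 2:1. Endothelium should be negative, and saline livers should show only autofluorescence.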